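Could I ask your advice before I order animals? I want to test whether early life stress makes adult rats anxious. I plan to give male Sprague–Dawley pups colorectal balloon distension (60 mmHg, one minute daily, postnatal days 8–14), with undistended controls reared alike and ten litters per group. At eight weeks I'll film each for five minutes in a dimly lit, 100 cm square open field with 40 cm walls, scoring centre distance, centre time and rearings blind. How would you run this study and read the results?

My first thought is that a sluggish rat would also cover less ground in the centre. But a minute of distension daily, ending six weeks before testing, is unlikely to impair movement, and slower walking alone needn't reduce the share of time spent centrally. Your videos will give total distance anyway, so you can express centre distance as a fraction of it.

I'd go ahead, randomising litters, matching handling and separation, interleaving the groups and cleaning between rats. Make centre time the primary outcome and analyse ten litter means per group. Less centre time and proportionally less centre travel would indicate increased anxiety-like behaviour, with fewer rearings as supporting evidence.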